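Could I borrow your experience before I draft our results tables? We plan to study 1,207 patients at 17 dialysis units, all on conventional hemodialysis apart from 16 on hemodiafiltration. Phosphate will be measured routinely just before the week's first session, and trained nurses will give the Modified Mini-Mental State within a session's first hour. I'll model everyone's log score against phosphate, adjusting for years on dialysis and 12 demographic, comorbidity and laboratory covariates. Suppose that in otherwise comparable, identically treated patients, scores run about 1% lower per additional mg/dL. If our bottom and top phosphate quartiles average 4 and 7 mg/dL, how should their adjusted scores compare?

Since you're modelling the log score, each extra mg/dL multiplies the expected score by about 0.99. Your quartile means are 3 mg/dL apart, so the ratio is 0.99 cubed, or about 0.97.

I did pause over pooling the hemodiafiltration patients, because their treatment clears solutes differently and could be related to both phosphate and cognition. But they're only 16 of 1,207, or 1.3%. Even if all of them landed in the bottom quartile of about 300 people and scored 10% higher for reasons unrelated to phosphate, they would lift its mean by only roughly 0.5%. That deliberately extreme case still leaves much the same picture, so I'd keep them in.

For the table, I'd back-transform to adjusted geometric means and give their ratio with a confidence interval. If the bottom quartile came out at 90 points, for example, the top would be about 87.3. You should expect adjusted scores about 3% lower in the top phosphate quartile than in the bottom.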